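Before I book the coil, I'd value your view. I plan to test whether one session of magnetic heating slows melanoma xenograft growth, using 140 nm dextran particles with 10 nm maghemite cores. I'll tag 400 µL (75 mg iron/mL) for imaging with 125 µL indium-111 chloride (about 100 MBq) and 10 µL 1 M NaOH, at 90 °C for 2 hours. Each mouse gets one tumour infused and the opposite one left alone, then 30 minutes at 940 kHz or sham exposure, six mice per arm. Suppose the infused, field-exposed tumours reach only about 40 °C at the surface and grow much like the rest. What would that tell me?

Labelling could conceivably weaken heating, but 100 MBq is roughly 60 picomoles of indium against 0.5 millimoles of iron, far too little to alter magnetism. Maghemite is already oxidised and tolerates 90 °C. The hydroxide is largely consumed by the acidic indium stock and oxide surface, leaving little salt, so serious aggregation is unlikely. The added liquid does dilute the iron to about 56 mg/mL.

Indium also irradiates tissue. A few retained megabecquerels could deliver roughly tens of grays near the deposit through short-range electrons. However, infused sham tumours control for this, and similar growth in untouched tumours would indicate little overall effect.

Surface temperature understates the interior, so tissue beside the particles could be several degrees hotter. Control of growth nevertheless requires roughly 43 °C or more throughout most of the tumour, and a 40 °C surface suggests that the margins escaped.

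The result would most likely mean that this session delivered too little heat, or heated too unevenly. It would neither show that adequate hyperthermia fails nor implicate labelling. Pilot the treatment with fibre-optic probes at the centre and margin, check particle distribution by imaging, and adjust iron dose or field amplitude before running the growth study.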